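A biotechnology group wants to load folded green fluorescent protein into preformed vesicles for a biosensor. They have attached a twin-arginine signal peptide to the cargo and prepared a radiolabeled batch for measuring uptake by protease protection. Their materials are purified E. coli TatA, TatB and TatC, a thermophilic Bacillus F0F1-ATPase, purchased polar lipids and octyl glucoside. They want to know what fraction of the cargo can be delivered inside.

**Question 1. Will these materials make a working loading system?**

They will probably load almost nothing. The E. coli machinery also needs MPIase, an inner-membrane glycolipid that seems to gather precursors before TatC inspects their signals. Purchased lipids are an unreliable source, so the group must acquire purified E. coli MPIase and fuse it in. Their detergent and ATPase are both suitable.

**Question 2. How should the vesicles be assembled?**

Disperse 13 mg of E. coli polar lipids by sonication at 20 mg/mL in 50 mM HEPES-KOH (pH 7.5) containing 1 mM dithiothreitol. Give them 15 minutes on ice in 5% octyl glucoside, followed by 30 minutes of stirring at 4°C with 200 mg of Bio-Beads SM-2. Introduce F0F1 (1 µM), TatB and TatC (100 µg each), and TatA (100–1,000 µg). After at least three more hours of cold mixing, withdraw the beads and spin for an hour at 170,000 × g.

Now supply the glycolipid. To four parts of these vesicles, measured as phospholipid, add one part of liposomes carrying 25% MPIase and 25% dioleoylglycerol relative to phospholipid. Each ends up near 5%. Fuse by three rounds of freezing, thawing and sonication, and finish with 0.4 µm extrusion.

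**Question 3. How can they establish that cargo went inside?**

Provide labeled cargo, 1 mM each of ATP and MgSO4, and ATP regeneration for 45 minutes at 37°C. Follow with proteinase K (0.5 mg/mL, 20 minutes, 25°C) and trichloroacetic acid precipitation. Uptake equals protected cargo over input, adjusted for gel loading. Uncleaved cargo counts, since processing may never happen.

Folded GFP resists proteases, so digestion with detergent is vital for identifying bands that survive without enclosure. Genuine uptake should also vanish with a protonophore, a twin-lysine signal, or omission of MPIase, TatABC or F0F1. Yields will probably be low, and the approach rests on only two substrates, so a natural Tat precursor should run alongside.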